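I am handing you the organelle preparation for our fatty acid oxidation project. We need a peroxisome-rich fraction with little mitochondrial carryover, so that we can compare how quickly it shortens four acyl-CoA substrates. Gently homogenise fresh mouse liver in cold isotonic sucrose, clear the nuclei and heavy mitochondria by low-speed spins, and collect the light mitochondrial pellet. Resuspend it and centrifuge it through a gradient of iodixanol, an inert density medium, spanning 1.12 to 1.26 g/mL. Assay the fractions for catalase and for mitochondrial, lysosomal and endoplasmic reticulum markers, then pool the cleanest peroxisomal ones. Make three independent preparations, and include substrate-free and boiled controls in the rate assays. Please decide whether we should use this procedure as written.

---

What I will eventually record is a rate per milligram of protein for each of four acyl-CoAs. For those rates to describe peroxisomes, the organelles must separate from their neighbours, keep their enzymes, and account for the reaction I see.

Could the gradient put them on top of the mitochondria? From what I know of liver organelles in iodixanol, mitochondria band near 1.14 to 1.16 g/mL, with lysosomes and most endoplasmic reticulum at similar or lower densities. Peroxisomes band around 1.18 to 1.21, though how well they resolve from mitochondria varies between labs. The stated range brackets that gap, so this worry falls away.

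Catalase could mislead me, because it escapes from damaged peroxisomes, as does some thiolase. But enzyme released during homogenisation mostly stays in the supernatant, and enzyme released on resuspension stays near the loading zone. Neither should mimic a dense particulate peak. Some leakage remains a risk to absolute rates, though fresh tissue and gentle handling already limit it, and all four substrates will meet the same pool.

Sharing a pool would not rescue me from a contaminant with its own chain-length preference. Mitochondria could favour the shorter substrates, and microsomal enzymes could divert the longer ones. Boiled controls would miss that, since boiling kills contaminants too. However, these are precisely the compartments being assayed before pooling, and I can sacrifice yield for purity because I am not estimating whole-liver capacity. Peroxisomal thioesterases can also consume acyl-CoA, but hydrolysis yields neither shortened products nor NADH, so an ordinary shortening assay would not count it as oxidation.

That leaves the medium carried into the reaction. Iodixanol absorbs strongly near 245 nm, which would trouble a direct reading of CoA at 260 nm. Nothing here calls for that reading, and it would not report shortening anyway. In the usual coupled assays, the diluted medium contributes a steady background shared with the substrate-free control, so it should not create differences in slope.

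I am fairly confident that none of these undermines the comparison, and three preparations will show whether the ranking holds. I will use the procedure as written.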